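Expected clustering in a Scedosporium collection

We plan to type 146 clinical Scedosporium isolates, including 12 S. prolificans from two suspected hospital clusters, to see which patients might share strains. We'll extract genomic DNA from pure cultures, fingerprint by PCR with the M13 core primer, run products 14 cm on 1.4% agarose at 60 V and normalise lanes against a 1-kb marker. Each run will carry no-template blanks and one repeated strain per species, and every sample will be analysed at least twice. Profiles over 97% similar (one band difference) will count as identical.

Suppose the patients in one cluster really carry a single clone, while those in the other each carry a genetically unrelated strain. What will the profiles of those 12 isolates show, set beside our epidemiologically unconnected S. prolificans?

Let's think about what makes a band. The M13 primer amplifies between repeat-like sites scattered around the genome, so one clone supplies the same targets each time, while unrelated strains can differ at many of them.

Could variable amplification split our clone? A one-band allowance is tight, and faint bands can come and go. However, we have pure cultures, duplicate analyses, normalised lanes and a repeated strain on every run. A false split would need at least two persistent band differences while those controls stayed stable. That is unlikely, and we can rerun borderline pairs side by side.

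Could unrelated strains look identical? Different fragments can migrate together, and a species with very little variation would give matches regardless of transmission. But our threshold implies roughly thirty scored bands, nearly all of which would have to coincide. An occasional pair might match, but a whole cluster of genetically unrelated strains is unlikely to. Our unconnected S. prolificans also show directly how often such chance matches occur.

We should therefore see the clonal cluster form one tight group, above 97% similarity and about as alike as repeats of a single strain. The other cluster's isolates should share the general species pattern but differ by several bands, falling below the threshold and scattering among the unconnected isolates. A shared profile that is rare in that background supports a common strain in the first cluster, although it cannot distinguish patient-to-patient spread from a common environmental source.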